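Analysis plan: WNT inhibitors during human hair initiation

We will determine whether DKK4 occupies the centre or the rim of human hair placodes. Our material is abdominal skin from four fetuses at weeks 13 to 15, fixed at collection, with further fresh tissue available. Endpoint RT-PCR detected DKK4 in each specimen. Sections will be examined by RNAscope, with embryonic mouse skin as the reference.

The obvious first step is to search for DKK4-bright foci, but uncultured human placodes will probably show none, and our bands may reflect trace transcripts. We will therefore define placodes by EDAR and score DKK4 against negative-probe background.

Human explants cultured for about 20 hours with 250 ng/mL WNT3A and 500 ng/mL RSPO2 will test the probe. Vehicle controls will capture the weak induction from culture alone. If stimulated explants stain and native placodes do not, we will report DKK4 as below detection, assigning no position. Blank stimulated explants will trigger troubleshooting before interpretation.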